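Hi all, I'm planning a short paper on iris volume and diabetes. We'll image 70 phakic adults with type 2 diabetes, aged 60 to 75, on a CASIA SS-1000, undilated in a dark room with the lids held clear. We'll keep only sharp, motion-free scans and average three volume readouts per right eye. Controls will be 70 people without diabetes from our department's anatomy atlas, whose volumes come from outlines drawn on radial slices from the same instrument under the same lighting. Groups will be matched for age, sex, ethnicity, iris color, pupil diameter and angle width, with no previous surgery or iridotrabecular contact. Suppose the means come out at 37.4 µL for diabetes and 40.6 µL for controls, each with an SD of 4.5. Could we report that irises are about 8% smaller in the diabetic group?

The difference is 3.2 µL, or 7.9% of the control mean. With 70 per group and an SD of 4.5, its standard error is about 0.76 µL, giving a 95% interval of roughly 1.7 to 4.7 µL. Chance is an unlikely explanation, so I need to consider what else could lower one group's volumes.

The iris loses volume as it dilates, and diabetes can alter pupil size, but lighting and pupil diameter are matched. Lids can hide the peripheral iris, but they are held clear. Pigment affects how well the back of the iris shows up, but color is matched. Surgery and iridotrabecular contact are excluded, and blurred scans are discarded. None of these gives me much reason to doubt the comparison.

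The volume itself, though, is calculated from boundaries placed on the image. The diabetic values are described as readouts, which I take to mean the instrument's automatic segmentation, whereas the atlas values come from drawn outlines. Software and a human grader need not agree on where the posterior surface lies or where the root ends, and they may use different numbers of slices. If I assume a typical mean thickness of 0.4 mm, an 8% volume difference corresponds to moving one surface by only about 30 µm. That is a plausible disagreement at an indistinct border.

Using the same instrument doesn't remove this risk, because it enters after acquisition. Averaging three sharp scans reduces noise but preserves any consistent offset. And because every diabetic eye gets one method and every control the other, no statistical adjustment can separate method from disease. I can't tell whether an offset exists or which way it runs, so it could be creating the difference or concealing a larger one.

I'm confident that these numbers alone would not support reporting 8% smaller irises in diabetes. I would retrieve the atlas scans and measure both groups with one segmentation procedure, using the same slices and root definition, with graders masked to diabetes status. The difference from that analysis is the one I would report.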